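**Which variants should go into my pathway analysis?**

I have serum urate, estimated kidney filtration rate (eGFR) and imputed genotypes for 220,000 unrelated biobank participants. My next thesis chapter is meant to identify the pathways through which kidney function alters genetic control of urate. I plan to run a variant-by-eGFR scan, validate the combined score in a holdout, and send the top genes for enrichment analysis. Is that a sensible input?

Validate the score against genetically predicted eGFR, and test the opposite direction, before interpreting any pathways. Urate might modify genetic effects on kidney function. In that case measured eGFR contains a genetic value g times urate, your scan finds g's variants, and score×eGFR contains about g²×urate. Validation can then succeed, robust errors or not, and your chapter would explain the biology backward.

Standardize the traits. In 80% of participants, run your interaction scan and an additive eGFR scan. In the remainder, form standardized scores from the urate main effects (S_add), interaction effects (S_int) and eGFR effects (S_E). Check that S_E predicts eGFR, then test the product in:

`urate ~ S_add + measured_eGFR + S_int + S_int:S_E + covariates`

Repeat everything with the traits exchanged, correcting for both tests.

Keep your framing if only your direction is significant and the reverse was reasonably powered, though this does not prove causation. If both are significant, allow for two-way modification. A signal requiring measured eGFR remains unresolved. The approach loses power and rests mostly on simulations, so simulate null and one-way effects on your own genotypes.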